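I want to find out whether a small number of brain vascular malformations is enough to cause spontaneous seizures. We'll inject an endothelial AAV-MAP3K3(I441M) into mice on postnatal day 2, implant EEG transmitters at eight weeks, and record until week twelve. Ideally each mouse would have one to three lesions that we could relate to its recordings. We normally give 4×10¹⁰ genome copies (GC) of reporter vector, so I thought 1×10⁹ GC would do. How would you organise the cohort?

Find the dose before you commit any transmitters. A fortyfold cut from a reporter dose sounds generous, yet it could leave you with crowded brains and few mice alive at eight weeks.

In tamoxifen-treated Cdh5-CreERT2 pups injected on day 5 with Cre-dependent AAV-PHP.V1-KRAS(G12D), 1×10⁹ GC causes dozens of arteriovenous malformations and shortens survival. Only 3×10⁷ GC is needed for about two lesions in a mouse that reaches adulthood. Heightened susceptibility of newborn endothelium may contribute. Your gene and injection age differ, so use those figures to judge how low to search, and measure the right dose for your own system.

1. Prepare a series from the lot you will use in the study: 4×10¹⁰, 1×10¹⁰, 1×10⁹, 1×10⁸, 3×10⁷ and 1×10⁷ GC per pup, all in the same volume. The low end is the part you must not skip.

2. Inject small groups on day 2, using the strain and route planned for the study. Work upward from the lowest doses, and include empty-vector controls.

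3. Monitor growth and neurological signs under agreed humane endpoints. Log every death or euthanasia, since counts from survivors alone can make a harmful dose look mild.

4. Count lesions in some mice from each group at six weeks. Survey the entire brain, because dose does not set where lesions appear.

5. Follow the remaining mice to twelve weeks and count again, so that the pilot covers your whole recording period.

6. Adjust about threefold at a time around the most promising dose until most mice survive with one to three lesions. Choose on that basis alone, as raising the dose until seizures appear would defeat your question.

7. In the main study, implant and record controls identically, and map every brain after the final recording.

Drop 1×10⁹ GC as the default, and inject the EEG cohort at the dose that passes the twelve-week pilot.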